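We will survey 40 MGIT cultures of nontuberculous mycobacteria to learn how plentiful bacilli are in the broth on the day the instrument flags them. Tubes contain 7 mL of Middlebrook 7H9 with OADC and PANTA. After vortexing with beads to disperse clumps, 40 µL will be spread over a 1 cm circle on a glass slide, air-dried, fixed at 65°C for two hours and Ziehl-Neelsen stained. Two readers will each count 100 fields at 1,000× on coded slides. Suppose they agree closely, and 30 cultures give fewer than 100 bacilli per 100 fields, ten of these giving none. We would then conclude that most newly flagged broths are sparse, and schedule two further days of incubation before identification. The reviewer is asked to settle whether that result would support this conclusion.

Close agreement on coded slides would tell us that the counting is reliable, so we can set reader error aside. Clumping could make fields unrepresentative, but bead vortexing reduces it, and two readers agreeing argues against severe patchiness.

Are we simply examining too little broth? Assuming a typical field diameter of 0.2 mm, 100 fields cover 4% of the circle, equivalent to 1.6 µL. A count of 100 then corresponds to about 60,000 bacilli per mL, and even 10,000 per mL should give us about 16. Sampling is adequate, provided that the bacilli we deposit remain there and take the stain.

That makes the ten blank slides interesting. At face value, each implies fewer than roughly 2,000 bacilli per mL, in a tube that has consumed enough oxygen to trigger the instrument. Typical densities at flagging are around 100,000 to a million per mL. Nontuberculous species might flag lower, which is what we want to learn, but such a gap should make us examine the slide preparation.

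Sputum has mucus and abundant protein to hold cells on glass. Our broth has only a little albumin from the OADC, and no adhesive is specified. Heating at 65°C does not guarantee that waxy, dispersed bacilli will stay attached through staining, acid alcohol and rinsing. Some rapid growers also decolorize readily. Either loss would give both readers the same low count, and nothing in our design distinguishes that from sparse broth.

We cannot claim that cells were lost, but we can be confident that this result would not support the conclusion or the two-day delay. Before the survey, we should compare smears from several newly flagged tubes with counting-chamber counts of the same dispersed broths, which involve no staining or washing, and leave the identification schedule unchanged meanwhile.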